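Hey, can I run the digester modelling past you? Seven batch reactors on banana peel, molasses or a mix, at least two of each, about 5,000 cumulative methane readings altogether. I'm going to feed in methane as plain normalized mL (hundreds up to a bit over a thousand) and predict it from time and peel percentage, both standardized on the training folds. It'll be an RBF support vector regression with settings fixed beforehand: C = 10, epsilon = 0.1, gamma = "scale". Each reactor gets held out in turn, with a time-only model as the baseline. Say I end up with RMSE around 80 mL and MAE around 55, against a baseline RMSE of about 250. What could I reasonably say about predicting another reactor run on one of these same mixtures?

The first thing I checked was C = 10 against a response left in millilitres, because each support vector can then contribute at most 10 mL to a prediction. With a small dataset, that would flatten the curves badly. You have roughly 4,300 training readings per fold, though, and gamma will be about 0.5, so hundreds of points lie within a kernel width of most predictions. Together they can supply thousands of millilitres, comfortably more than you need. A sharp early rise may be rounded off, but severe underfitting is unlikely. The tiny epsilon mainly means that most readings become support vectors.

The readings within a reactor are also strongly correlated, but holding out whole reactors, scaling within folds and fixing the settings beforehand prevents that from leaking into your score. Each held-out reactor has at least one sibling on the same mixture in training, which matches your question. Having seven reactors simply limits how precisely you know the error.

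You could reasonably say that, for another reactor on one of these mixtures under the same conditions and over the same period, you expect an average absolute error of about 55 mL and an RMSE of about 80 mL. Knowing the mixture cuts RMSE by roughly 68% relative to time alone, or squared error by about 90%. Show the seven individual reactor errors too, since a run can sit consistently high or low and 80 mL isn't a prediction interval.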